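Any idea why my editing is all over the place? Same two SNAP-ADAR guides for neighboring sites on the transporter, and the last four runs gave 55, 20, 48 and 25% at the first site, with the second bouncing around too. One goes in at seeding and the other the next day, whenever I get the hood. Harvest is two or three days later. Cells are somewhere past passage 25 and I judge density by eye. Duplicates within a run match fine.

Since duplicates agree, the cause is something shared across a run, and I'd bet on cell density and timing. Density affects transfection, while the variable gap and harvest day change how much editing builds up and then gets diluted by growth. Check your notes first to see whether the two low runs share a harvest day.

Count the cells, seed the same number from a subconfluent flask, and aim for 70 to 80% confluence at transfection. Fix the induction time too, if your line is inducible. Put both guides in one mix at their usual doses and harvest exactly 48 hours later. Short guides appear to edit and then leave, so even overlapping ones needn't be staggered. Check your pair once against each guide alone, matching total dose with an unrelated guide that also recruits the enzyme. Only if the pair does worse would I try a fixed 24-hour gap.

Next I'd suspect the cells, as editor expression can drift with passage, although that usually gives a decline rather than a seesaw. Thaw an early vial, test for mycoplasma and use fresh doxycycline if applicable. Guide batches or repeated thawing could also contribute, so make single-use aliquots from one batch.

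To separate these, run old and fresh cells side by side at two counted densities, harvesting on days two and three. Include a reliable housekeeping guide in this and every later run. If it swings with your sites, look at cells or delivery. If it holds steady, look at your two guides and their timing.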